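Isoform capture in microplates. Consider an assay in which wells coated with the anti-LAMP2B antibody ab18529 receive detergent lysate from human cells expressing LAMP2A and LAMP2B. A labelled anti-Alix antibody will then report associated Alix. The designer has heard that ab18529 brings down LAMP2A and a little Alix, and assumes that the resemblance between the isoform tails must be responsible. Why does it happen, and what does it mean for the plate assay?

In immunoprecipitations from human cell lysate, ab18529 recovers substantial LAMP2A. Alix and CD63 co-precipitate with LAMP2A and are also faintly present in the anti-LAMP2B eluate. Those observations are firmer than their explanation. The favoured reading is that the antibody itself binds LAMP2A, which carries its partners along. Yet scraps of incompletely dissolved membrane might also deliver the faint bands, so the designer should not treat recognition of a similar tail as settled.

A coated well may capture the same mixture, and an Alix signal alone cannot say which isoform was involved. Apply equal portions of lysate to wells coated with ab18529, anti-LAMP2A and matched IgG. Elute the bound material, and blot it beside the input for Alix and specifically for LAMP2A. Pan-LAMP2 detection cannot make this distinction.

If LAMP2A exceeds the IgG background, a reasonable next experiment uses cells lacking only LAMP2A, with LAMP2B and Alix confirmed in the input. Alix that persists above background does not depend on LAMP2A. Pending that result, describe such wells as capturing both isoforms and assign Alix to neither.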